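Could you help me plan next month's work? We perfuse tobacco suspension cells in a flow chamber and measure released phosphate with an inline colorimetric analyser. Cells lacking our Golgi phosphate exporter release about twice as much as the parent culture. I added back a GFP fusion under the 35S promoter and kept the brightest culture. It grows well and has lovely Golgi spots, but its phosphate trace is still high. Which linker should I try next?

Cells can release extra phosphate with either too little or too much Golgi exporter. Under strong expression, a faint fraction probably reaches the plasma membrane and lets phosphate out, despite good growth and bright Golgi spots. Your trace therefore cannot tell you whether the fusion works.

Keep the linker. Make at least two native-promoter lines in the knockout, check that transcript levels are near the parent's, and perfuse them beside both controls. Parental release rates mean the fusion works. Separately, compare 35S and empty vector in parental cells, where increased release cannot be failed rescue.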